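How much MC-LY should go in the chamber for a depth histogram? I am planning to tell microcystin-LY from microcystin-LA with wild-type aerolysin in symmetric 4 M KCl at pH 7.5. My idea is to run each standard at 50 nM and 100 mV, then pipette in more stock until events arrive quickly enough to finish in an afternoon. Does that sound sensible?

Use no more than 25 nM MC-LY, and drop the routine top-ups. MC-LA is fine at 50 nM, but at that concentration MC-LY produces blockades with two current levels. They hinder identification and often don't return to open current, particularly at lower voltage. Adding stock would push you further into that condition.

Also run both standards at 160 mV, where their depths are distinguishable. At 100 mV, hydrophobic congeners such as MC-LY give events too long and too rare for a dependable histogram. The support for this is qualitative, so regard 160 mV as a setting that works, without assuming it is the best possible.

Then zoom in on the raw current. If you see steps within blockades, dilute with the same 4 M KCl buffer and record again at the same voltage. Keep the lower concentration if a smaller proportion of events are stepped or stuck. Judge this by shape, since dilution won't necessarily give you more events.

If the events are clean, clear promptly and are merely infrequent, leave the concentration alone and try a longer recording.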